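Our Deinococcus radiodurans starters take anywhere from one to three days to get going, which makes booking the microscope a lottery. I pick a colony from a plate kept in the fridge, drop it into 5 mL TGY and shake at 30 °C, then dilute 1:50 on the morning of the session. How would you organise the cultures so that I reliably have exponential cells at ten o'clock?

I would take the colony step out of the booking schedule and inoculate a very dilute overnight culture from a starter that is already growing. Refrigerated colonies vary in viability and lag, and a morning 1:50 dilution leaves little time to recover from stationary phase.

Streak from the glycerol stock weekly, allow two to three days at 30 °C, and use the plate fresh. Three days before imaging, disperse a few colonies in 5 mL TGY. Once it is turbid, dilute it as needed to have it at OD600 0.3 to 1 on the afternoon before your session.

At five that afternoon, inoculate 20 mL of warm TGY in a 100 mL flask and shake at 30 °C and about 200 rpm. Assuming a two hour doubling time, seventeen hours gives roughly a 360-fold increase, so starting at OD 0.001 should give 0.35 at ten. That is 40 µL of a starter at OD 0.5. Small differences in growth rate add up overnight, so also set up flasks with four times and a quarter of that inoculum.

Read all three at nine and take the one closest to 0.25. If they have overshot slightly, dilute into warm medium, but cells that have reached stationary phase need two or three doublings to recover. Do one dry run to measure your own doubling time, and calibrate each mutant separately.

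If you image most weeks, frozen starters are even easier. Freeze an exponential culture in 15% glycerol as single-use aliquots at −80 °C, then inoculate the evening flasks directly from a thawed tube. The lag should be consistent within a batch, so one trial tells you what volume to use.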